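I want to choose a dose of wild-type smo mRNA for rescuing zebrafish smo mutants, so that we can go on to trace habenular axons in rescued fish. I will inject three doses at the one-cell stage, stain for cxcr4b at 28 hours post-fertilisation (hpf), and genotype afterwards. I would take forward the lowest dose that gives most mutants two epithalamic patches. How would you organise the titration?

Change the endpoint first, because even an ineffective dose could meet it. Two cxcr4b patches are present at 28 hpf in smo b641 mutants without any rescue. They probably represent pineal neurons. Identifiable habenular expression has barely begun then, amounting to a few cells on the left or none, even in wild types.

For every dose, raise embryos to 36 hpf alongside uninjected mutants and wild-type siblings. Match developmental stages, since injection can slow embryos down. Run your usual cxcr4b stain and assess the lateral habenular domains independently of the pineal, calling them full, reduced or missing. Siblings must show these domains, and any mutant you score must show eye staining. The uninjected mutants set the baseline that a rescue has to exceed.

Keep part of each group until 48 hpf and stain for brn3a, checking the tectum for successful labelling. Your tracing needs habenular neurons, and progenitor signal alone does not establish that they form.

Take forward the lowest dose that restores both markers. If none does, revise the rescue before starting the tracing.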